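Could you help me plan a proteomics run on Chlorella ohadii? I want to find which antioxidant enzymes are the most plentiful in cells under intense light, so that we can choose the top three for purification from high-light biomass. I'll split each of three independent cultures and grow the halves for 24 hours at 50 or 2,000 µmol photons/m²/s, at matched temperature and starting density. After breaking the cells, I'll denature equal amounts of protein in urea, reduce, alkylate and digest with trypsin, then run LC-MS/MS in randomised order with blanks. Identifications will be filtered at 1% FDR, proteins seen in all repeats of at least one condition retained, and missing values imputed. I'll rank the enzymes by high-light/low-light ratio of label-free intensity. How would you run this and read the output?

It is tempting to take the three largest high-light/low-light ratios as your purification targets, since those enzymes respond most strongly to light.

But could a huge ratio just mean that an enzyme was almost absent in low light? It could. To use invented numbers, an enzyme rising from 1 to 50 units scores 50-fold, while one steady at 5,000 scores 1-fold and offers a hundred times more material. Protein abundances span several orders of magnitude, so such reversals are likely. Your filter also keeps proteins undetected in low light, whose ratios will depend largely on the imputed value. The ratio would only serve if all the enzymes started at similar levels, and there is no reason to expect that.

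So keep the cultures and LC-MS/MS workflow, but rank by abundance within the high-light samples. Use iBAQ, which divides summed peptide intensity by the number of theoretically observable peptides, and express it as a fraction of each sample's total. Use measured values only, require detection in all three high-light replicates, and check that unique peptides distinguish the isoforms. Multiply by molecular mass if you want to compare likely yields in milligrams.

These estimates can be off by a few-fold, so resolve close candidates with targeted MS and labelled peptide standards. Choose your three from that abundance ranking, and report the ratios separately as a measure of light response.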